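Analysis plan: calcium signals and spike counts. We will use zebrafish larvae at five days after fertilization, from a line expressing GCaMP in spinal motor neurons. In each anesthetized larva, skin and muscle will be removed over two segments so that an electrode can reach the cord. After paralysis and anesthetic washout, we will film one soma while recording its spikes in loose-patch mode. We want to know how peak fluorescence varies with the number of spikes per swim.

The dissection will go ahead as planned. Muscle should stay intact when motor neurons are loaded by bathing a skinned trunk in AM dye, because uptake is thought to need their peripheral axons, and an exposed cord could admit dye to interneurons. These neurons make their own indicator, so labeling depends on neither condition.

For each swim, we will subtract background and calculate ΔF/F = (F − F0)/F0, with F0 averaged over ten resting frames. We will then plot peak ΔF/F against spike count for each cell and summarize by larva.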